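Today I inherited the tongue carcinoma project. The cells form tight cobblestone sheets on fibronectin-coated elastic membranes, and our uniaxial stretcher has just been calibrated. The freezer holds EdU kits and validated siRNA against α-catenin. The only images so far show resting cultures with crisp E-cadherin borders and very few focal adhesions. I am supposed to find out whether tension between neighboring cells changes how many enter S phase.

Stretching a membrane loads the matrix adhesions as well as the junctions. That can activate focal adhesion kinase (FAK), even when resting adhesions are barely visible, and its push toward proliferation can cancel a junctional brake. I therefore need FAK controlled from my first run.

I will pair static and stretched chambers for vehicle, FAK inhibitor, inhibitor with control knockdown, and inhibitor with α-catenin knockdown. The knockdown belongs under the inhibitor because otherwise it may have no effect to remove.

The sheets get about 40 hours at confluent density in DMEM with 10% serum. PF-573228 goes in two hours before stretch and stays throughout, including in the static partners. Starting from 10 µM, I will find the lowest dose that blocks the FAK response while preserving attachment and measurable proliferation. I will hold 20% stretch for six hours, then for two more with 10 µM EdU. In parallel chambers, basal phospho-Tyr925 FAK should rise with stretch unless the drug is present. If neither FAK nor EdU moves, I will check that strain reaches the cells.

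For each group in each run, R is the stretched EdU-positive fraction divided by the static one. I will compare log R across at least four independent experiments. Masking predicts R near one with vehicle, below one with inhibitor, and back near one when α-catenin is also depleted.

For corroboration, I will activate RhoA without stretch and confirm that vinculin gathers at junctions rather than matrix adhesions. Inhibition should vanish in isolated cells or at about 40 µM calcium, though it may survive partial knockdown. Blebbistatin controls stop at about eight hours, since a full day can fragment nuclei.

The evidence for cancellation is narrow, lacks direct junctional force measurements, and is mixed across labs. Some epithelia grow faster under junctional load, so I will establish our direction and confirm it by blocking FAK another way.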